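A sensor built on a DNA strand that binds a small molecule can signal at one temperature, yet fall silent or signal backwards at another. Binding persists, but temperature probably changes how the strand refolds.

The repair enzyme APE1 barely cuts peptide-bearing DNA lesions in its standard buffer. With less magnesium and slight acidity it cuts them slowly, for unknown reasons. In both cases, a verdict that seems to describe the molecule holds only under the test conditions.

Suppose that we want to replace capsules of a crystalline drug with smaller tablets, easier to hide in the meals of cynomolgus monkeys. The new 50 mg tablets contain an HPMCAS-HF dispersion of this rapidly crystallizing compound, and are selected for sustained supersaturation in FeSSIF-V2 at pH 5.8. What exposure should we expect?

The medium's pH corresponds to the sensor's temperature and the enzyme's buffer, and the enteric polymer is the sensitive component. Here, though, the default flatters. The fed monkey intestine reportedly spans about pH 5–6, so expecting a gain over the capsules may be optimistic.

Release that is good at 5.8 can collapse at 5.0–5.5. The polymer hardly dissolves there, which probably lets the drug crystallize before escaping. Compare both products at pH 5.0, 5.5, 5.8 and 6.0 for five hours, and examine the residues by powder diffraction. Supersaturation throughout lowers the risk. If the tablet manages only crystalline solubility in the more acidic media and leaves crystals, predict that meals may reduce exposure and greatly delay its peak.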